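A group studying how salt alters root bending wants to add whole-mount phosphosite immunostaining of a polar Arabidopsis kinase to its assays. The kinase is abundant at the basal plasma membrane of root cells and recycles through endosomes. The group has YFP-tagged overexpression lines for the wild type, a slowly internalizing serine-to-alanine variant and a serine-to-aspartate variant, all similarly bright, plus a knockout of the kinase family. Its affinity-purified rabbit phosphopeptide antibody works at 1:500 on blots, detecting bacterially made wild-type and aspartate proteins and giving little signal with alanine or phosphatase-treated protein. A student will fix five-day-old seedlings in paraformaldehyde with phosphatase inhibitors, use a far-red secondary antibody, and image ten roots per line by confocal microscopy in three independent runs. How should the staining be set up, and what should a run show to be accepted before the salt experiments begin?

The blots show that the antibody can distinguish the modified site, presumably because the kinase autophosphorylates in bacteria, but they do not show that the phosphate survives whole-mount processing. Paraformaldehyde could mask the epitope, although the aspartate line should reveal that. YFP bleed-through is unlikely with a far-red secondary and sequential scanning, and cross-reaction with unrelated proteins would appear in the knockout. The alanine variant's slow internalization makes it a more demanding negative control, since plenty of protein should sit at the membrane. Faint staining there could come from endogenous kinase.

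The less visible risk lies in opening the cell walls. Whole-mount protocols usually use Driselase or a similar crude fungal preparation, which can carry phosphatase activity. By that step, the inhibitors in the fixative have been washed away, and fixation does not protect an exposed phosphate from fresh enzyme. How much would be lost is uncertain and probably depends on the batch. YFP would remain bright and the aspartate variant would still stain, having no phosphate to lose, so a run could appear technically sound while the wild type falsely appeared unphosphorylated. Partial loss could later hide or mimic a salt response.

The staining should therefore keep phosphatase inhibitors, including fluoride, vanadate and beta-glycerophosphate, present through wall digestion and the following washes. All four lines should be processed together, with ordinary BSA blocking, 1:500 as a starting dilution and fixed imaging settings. Protecting the phosphate helps only where it was present in life, so it is worth asking what the mutants say about its location. Removing the serine slows internalization. That is only a hint, but it suggests that the kinase is phosphorylated as it leaves the membrane, and that the abundant basal pool may carry little phosphate. Untreated wild type is therefore an unsafe positive control.

The aspartate line, whose epitope is permanent, should serve as the detection positive. To look for real phosphorylation, the student should compare wild type with and without brefeldin A, which is likely to trap the recycling protein, and give alanine and knockout seedlings the same treatment. With membrane and interior scored separately, a run passes if aspartate staining matches its YFP and trapped wild type gains internal signal that the treated negatives lack. Such signal would also argue that the phosphate survived digestion. Blank wild-type membranes do not count against a run, and salt experiments can start after three runs pass.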